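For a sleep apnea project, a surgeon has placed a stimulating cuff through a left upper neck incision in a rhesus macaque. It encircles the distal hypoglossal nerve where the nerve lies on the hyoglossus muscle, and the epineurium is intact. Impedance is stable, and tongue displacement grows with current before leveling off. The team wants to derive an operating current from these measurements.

A cuff's output reflects the fibers it encloses. On the macaque cervical vagus, those can include an adjoining or fused sympathetic trunk, which must be separated first. This cuff lies on the hyoglossus, well away from that trunk, so the epineurium should stay intact and the curve can be read normally.

Increasing current recruits more motor axons, which moves the tongue farther until the response saturates. Therefore, subtract resting position, plot displacement against current, and choose the lowest current that repeatedly gives the required movement.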